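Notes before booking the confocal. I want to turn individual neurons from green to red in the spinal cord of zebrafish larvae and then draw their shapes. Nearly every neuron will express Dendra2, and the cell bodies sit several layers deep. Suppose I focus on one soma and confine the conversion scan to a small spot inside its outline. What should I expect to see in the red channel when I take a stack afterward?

The usual approach is a spot of 405 nm light, and its flaw is that the spot only restricts where I scan within the plane. The light also passes through cells above and below the focus and can convert them. I could see one tidy red soma in the focal plane, find several in the stack, and draw their processes as if they belonged to one neuron.

I can expect better confinement from primed conversion, in which blue light primes Dendra2 and red light converts it. It can mark one larval spinal neuron with negligible signal in its neighbors, and it works on an Olympus FV1200 without a beam-separating filter. In shallow gel, the converted zone is about a third as thick as with 405 nm, roughly 4 µm at half maximum at a depth of 20 µm. By 50 µm deep it has about doubled. Some conversion falls outside those widths, and I need to check tissue for myself.

I'll copy the working setup first. That means the 60x NA 1.30 silicone objective, with the target mounted near the coverslip. I'll set 473 nm to 2–4 µW and 635 nm to 1–2 mW, both measured at the sample. With the two on simultaneously, I'll scan a circle 4–5 µm across on the soma, at 2 µs per pixel, for several seconds to a minute.

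Next, in a spare larva, I'll convert several cells with each method at the depth I really need. I'll bring them to equal, unsaturated red brightness, so that a faint mark can't pass for a well-confined one. Then I'll reslice the stacks into side views and look for red neighbors.

If neither method marks neighbors, I'll keep 405 nm. If both do, I'll try shallower targets before considering a filter. If only blue and red light leaves them clean, I'll use primed conversion.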